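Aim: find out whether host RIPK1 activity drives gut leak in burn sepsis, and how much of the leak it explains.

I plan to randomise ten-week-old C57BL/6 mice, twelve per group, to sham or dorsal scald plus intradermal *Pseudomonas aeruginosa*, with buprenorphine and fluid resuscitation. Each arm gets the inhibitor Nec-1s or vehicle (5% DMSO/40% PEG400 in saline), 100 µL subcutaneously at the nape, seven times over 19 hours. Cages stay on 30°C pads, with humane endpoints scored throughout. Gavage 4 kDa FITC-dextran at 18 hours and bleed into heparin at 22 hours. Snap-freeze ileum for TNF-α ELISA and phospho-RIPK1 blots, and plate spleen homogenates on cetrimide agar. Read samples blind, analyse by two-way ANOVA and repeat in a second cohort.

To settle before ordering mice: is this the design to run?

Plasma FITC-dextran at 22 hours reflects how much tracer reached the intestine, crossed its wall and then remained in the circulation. To apportion that signal, your injured controls must develop the full leak. Will they, after seven injections totalling 280 µL of PEG400 and 35 µL of DMSO? Both solvents can dampen inflammation, although that only raises the possibility. The rest has been observed experimentally with this mixture, so far in one model: in burned, infected mice it can cut permeability by about half and reduce ileal TNF-α and spleen counts.

If you changed nothing, you could see a modest leak in vehicle controls and little further improvement with Nec-1s, despite a clear fall in phospho-RIPK1. You would conclude that the target was inhibited but matters little, when the vehicle had already removed much of the leak.

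Formulate Nec-1s in 10–20% w/v hydroxypropyl-β-cyclodextrin instead. Before ordering the full cohort, compare that vehicle with saline in about six burned, infected mice each, using the same seven 100 µL injections, and proceed only if those three readouts barely shift.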